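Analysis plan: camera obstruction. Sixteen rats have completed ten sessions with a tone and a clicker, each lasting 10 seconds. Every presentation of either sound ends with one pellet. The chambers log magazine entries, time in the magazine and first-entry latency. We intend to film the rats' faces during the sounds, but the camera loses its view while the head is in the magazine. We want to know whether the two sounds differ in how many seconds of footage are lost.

A hasty result based on magazine time would understate learning if we were comparing a rewarded with an unrewarded cue, because some rats discriminate through more entries or earlier arrival. That would call for all three measures plus each rat's first principal component. Here both sounds earn the same pellet, so there is no reward discrimination to recover, and time inside is exactly what costs us footage. We will average magazine time per rat and sound, run a paired t-test, and report the difference in seconds with its confidence interval.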